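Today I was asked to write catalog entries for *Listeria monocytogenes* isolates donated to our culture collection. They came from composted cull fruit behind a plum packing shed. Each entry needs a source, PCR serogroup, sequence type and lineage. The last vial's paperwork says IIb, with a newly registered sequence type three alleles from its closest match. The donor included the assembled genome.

Writing "lineage I" would assume I had excluded lineage III. I haven't, because some of its strains carry ORF2819 and also type as IIb. That lineage can be common where fruit is packed, and this genotype has no close relative to vouch for it. Novelty proves nothing by itself, so I'll build a neighbor-joining tree from core-genome MLST allele differences, including references from all four lineages. The entry gets whichever lineage the isolate clearly clusters with, and IIb goes in a separate field. Until then, its lineage stays marked as unconfirmed.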